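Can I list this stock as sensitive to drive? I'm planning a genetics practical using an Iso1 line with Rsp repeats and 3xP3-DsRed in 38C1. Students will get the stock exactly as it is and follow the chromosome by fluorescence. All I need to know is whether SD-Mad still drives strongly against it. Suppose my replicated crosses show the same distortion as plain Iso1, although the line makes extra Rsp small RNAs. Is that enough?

Yes, those crosses would answer your question.

There is a known trap with this construct. The DsRed cassette masks the Rsp insert's ability to weaken SD-Mad drive, even though the small RNAs are overproduced. Someone asking what those RNAs can do would have to remove the cassette with Cre and cross again before making anything of unchanged transmission.

Your students, however, will use the marked chromosome itself. Your claim concerns that whole allele, cassette included, and you are measuring its behavior directly. Whatever the molecular reason that drive persists, it persists in the flies you will hand out. An excised derivative would be a different stock, and it would lack the fluorescence your class needs.

Cross males carrying SD-Mad over the marked chromosome to the tester females you'll use in class, at the classroom rearing temperature, with SD-Mad/Iso1 males alongside. For each father, divide the number of SD offspring by the total. If both groups show similarly strong distortion, label the stock "marked Rsp insertion, sensitive to SD-Mad" and use it for the practical.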